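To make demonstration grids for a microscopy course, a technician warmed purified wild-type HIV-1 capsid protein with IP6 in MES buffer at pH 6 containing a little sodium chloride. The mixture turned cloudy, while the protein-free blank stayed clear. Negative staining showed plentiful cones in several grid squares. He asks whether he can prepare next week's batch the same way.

Yes, he can. The recipe would need rethinking for HIV-2 capsid protein, which can fail to assemble even in 3 M NaCl with IP6. That protein calls for 1 M glutamate, which acts within minutes, and pH 7.0, because acid yields mostly spheres. Reports on this vary, so anyone switching proteins should compare the salts directly.

His protein comes from HIV-1, however, which needs no glutamate and normally forms cones with IP6 at pH 6. He should keep his buffer and inspect one grid from the new batch before class.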